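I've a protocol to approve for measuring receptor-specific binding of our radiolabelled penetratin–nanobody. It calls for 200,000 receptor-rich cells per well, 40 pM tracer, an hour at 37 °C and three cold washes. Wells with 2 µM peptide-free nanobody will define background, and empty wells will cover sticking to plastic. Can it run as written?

I'm letting a competitor define the background, which assumes that it leaves the background alone. If it doesn't, that change gets charged to the receptor. Fucoidan comes to mind: meant to block receptor uptake of coated nanoparticles, it can inexplicably raise uptake of bare ones, masking the blockade.

My error would run the other way. Free nanobody can cut a penetratin conjugate's binding to nominally receptor-negative cells, perhaps through shared nonspecific contacts. I'd overstate targeting while believing I was being conservative, and empty wells can't reveal something that happens on cells.

It needs amending, then. I'll add receptor-negative cells, a knockout if possible, at 200,000 per well, with and without the 2 µM blocker and handled identically. Whatever drop they show comes off the positive cells' drop before I quote an estimate of specific binding.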